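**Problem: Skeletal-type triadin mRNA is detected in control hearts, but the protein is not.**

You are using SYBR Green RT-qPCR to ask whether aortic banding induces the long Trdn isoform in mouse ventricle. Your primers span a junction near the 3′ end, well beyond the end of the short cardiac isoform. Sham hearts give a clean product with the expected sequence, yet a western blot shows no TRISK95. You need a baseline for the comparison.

Most people first try another distal primer pair or strand-specific reverse transcription. Neither helps. In mouse heart, the promoter of the antisense lncRNA Trdn-as also drives a non-coding sense RNA, whose unannotated first exon splices onto Trdn's remaining 3′ exons. Both sense RNAs give identical distal products, which should inflate the baseline and understate induction.

**Fix:** Move the forward primer upstream of that promoter, in Trdn's direction. Amplify from the last sequence shared with the cardiac isoform, around exon 8, into the first skeletal-specific exons, around 9–10. Exclude the cardiac-specific end, and trust these landmarks over exon numbers. Require a spliced product, because Trdn-as itself reaches exon 8.

**Check:** The bias has not been quantified, so run both assays with skeletal muscle as calibrator. For each, calculate Q = E^(Cq of muscle − Cq of heart), where E is the amplification factor per cycle. A much higher distal Q suggests internal initiation, which 5′ RACE can confirm.

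**Limit:** The upstream assay can also detect TRISK51. Identifying TRISK95 requires long-range PCR, long reads or protein data.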